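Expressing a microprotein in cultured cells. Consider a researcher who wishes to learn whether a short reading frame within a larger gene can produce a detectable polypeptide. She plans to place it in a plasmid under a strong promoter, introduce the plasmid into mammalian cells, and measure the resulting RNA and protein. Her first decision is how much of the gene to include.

Most people would clone only the ORF and its Kozak context, to avoid inhibitory upstream AUGs. For SEP53BP1 in HEK293T cells, this produces abundant mRNA and no detectable protein, whereas retaining the native leader produces a band. The best plasmid design keeps that entire leader and mutates its AUGs to GCG. In cell-free translation the advantage reverses, so short leaders belong there. Other ORFs may behave differently. For a new one, start with the full AUG-free native leader, and check its RNA and protein against the bare ORF and empty vector.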